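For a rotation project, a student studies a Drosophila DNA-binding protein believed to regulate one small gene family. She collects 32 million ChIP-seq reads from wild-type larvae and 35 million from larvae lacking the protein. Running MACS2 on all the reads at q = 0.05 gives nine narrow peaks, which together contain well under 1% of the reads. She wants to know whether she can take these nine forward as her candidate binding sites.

Question 1. Under what conditions can supplying every read to MACS2 shorten a peak list?

Answer. The risk arises for a factor with few sites when the ChIP has around ten or more times as many reads as the control. The program scales the ChIP down, which does not behave like sequencing less, and real sites can drop out. In that situation, one calls peaks on several random ChIP subsets close to the control's size.

Question 2. Does her experiment meet those conditions?

Answer. It does not. Her factor has few sites, but the depths are 32 million and 35 million, a ratio of about 0.9. The ChIP is already at the depth that subsampling would aim for. Thinning it further would throw away evidence and might lose weaker sites.

Question 3. How should she proceed?

Answer. She should keep the standard analysis and take all nine candidates forward. A tiny fraction of reads in peaks is expected when so little of the genome is bound. As usual, she should inspect both tracks and confirm the sites with fresh larvae, using a biological replicate or ChIP-qPCR against the mutant.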